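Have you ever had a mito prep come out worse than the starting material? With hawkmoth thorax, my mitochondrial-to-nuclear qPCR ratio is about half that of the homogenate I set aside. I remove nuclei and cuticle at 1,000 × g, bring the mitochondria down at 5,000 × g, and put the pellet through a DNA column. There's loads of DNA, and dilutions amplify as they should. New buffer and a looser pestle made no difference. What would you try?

You are probably keeping the wrong fraction. In moth thorax, plenty of nuclear DNA can survive 1,000 × g and come down in the next spin, while many mitochondria stay suspended. That fits your high yield and poor ratio.

After the 1,000 × g spin, clear the supernatant at 6,000 × g, then collect mitochondria from that supernatant at 13,000 × g, each for 10 minutes at 4 °C. Hawkmoths may need a different middle spin, so split a batch across 2,000, 4,000, 6,000 and 8,000 × g. Assay both targets in every pellet and supernatant, correcting for volume to get total copies, and choose the best final ratio that leaves enough DNA.

If the first pellet holds most of the mtDNA, large flight muscle mitochondria may be sedimenting early. Filter the cold homogenate through muslin or nylon mesh and slow that spin to about 200 × g for 5 minutes. If the loss persists, they are probably trapped among myofibrils, so mince more finely and rehomogenize that pellet, or use a brief trypsin digestion on ice.

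If recovery is good but nuclear DNA stays high, chromatin is coming down with them. Treat the resuspended pellet with DNase I and magnesium, stop with EDTA, and wash before lysis. Use fresh thoraces, since freezing lets DNase reach the mtDNA. A Percoll gradient is the fallback.

Judge success by qPCR, as a cleaner prep may yield much less total DNA.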